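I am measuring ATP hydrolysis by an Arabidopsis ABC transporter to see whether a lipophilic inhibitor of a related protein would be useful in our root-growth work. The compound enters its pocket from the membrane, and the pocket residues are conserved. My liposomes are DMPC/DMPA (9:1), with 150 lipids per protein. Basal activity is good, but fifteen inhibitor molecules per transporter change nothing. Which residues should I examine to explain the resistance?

An inhibition measurement in liposomes reflects the lipids as well as the pocket. DMPC/DMPA can keep a transporter active while raising the required dose perhaps thirtyfold, possibly by limiting drug penetration. That figure is thinly supported and may not apply to plants, but your result does not yet establish resistance.

Before making mutants, reconstitute in both your present lipids and a mixture resembling the transporter's home membrane, keeping 150 lipids per protein. Test 1, 3, 10, 30, 100 and 300 inhibitors per transporter after one hour at room temperature. Divide each rate by its own mixture's solvent control.

Treat inhibition confined to the top doses cautiously. The maximum membrane mole fraction is inhibitor/(inhibitor + lipid), which reaches 300/450, or two thirds. Such loading could aggregate protein or disrupt vesicles.

If the plant-like mixture preserves basal activity and allows low-dose inhibition, adopt it, because the transporter is sensitive. If both series stay flat, differences in the protein become a more reasonable thing to investigate.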